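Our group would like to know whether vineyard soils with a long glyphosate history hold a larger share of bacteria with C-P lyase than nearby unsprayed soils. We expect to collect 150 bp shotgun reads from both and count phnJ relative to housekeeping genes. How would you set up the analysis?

I would first test whether phnJ speaks for the whole pathway in your soils. In short-read surface ocean metagenomes it often gives about ten times the abundance of phnI, although the enzyme needs both, and their pooled depth trends run opposite ways. Soil and longer reads may show agreement or a different outlier, so treat this as a starting plan.

1. Build curated references for phnI, phnJ and phnM, confirming that they occur together in soil genomes, and count hits to each.
2. Work out hits ÷ gene length ÷ average copies per carrier. Express this relative to the mean length-corrected count of recA, atpD, tufA, gyrB and hsp70.
3. Ask whether the three give similar abundances, similar best-hit taxa and the same contrast between sprayed and unsprayed plots.
4. If one lineage produces an excess, check about 100 of its reads in a general protein database, and look for the partners in its genomes and your references.

Claim enrichment of the pathway only if all three genes show it. If they split, present each result and leave enrichment undecided.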